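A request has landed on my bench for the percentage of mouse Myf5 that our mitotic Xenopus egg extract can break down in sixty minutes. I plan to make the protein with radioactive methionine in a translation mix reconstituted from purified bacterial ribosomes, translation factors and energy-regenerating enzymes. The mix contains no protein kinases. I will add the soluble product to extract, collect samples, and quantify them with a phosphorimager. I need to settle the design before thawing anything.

The translation mix has no protein kinases, and that settles how I prepare the substrate.

I would do more work if this Myf5 came from reticulocyte lysate. That material is already phosphorylated, and mitotic egg extract degrades it less completely than the same material treated with phosphatase. For such a translation, I would compare untreated, phosphatase-treated and mock-treated portions before quoting a percentage.

The likely explanation is that phosphates picked up during translation give Myf5 an early start toward a stable, heavily phosphorylated form. Another possibility is that lysate kinases travel with it into the extract. I don't have to choose between them, because my mix can neither phosphorylate Myf5 nor deliver protein kinases. A phosphatase would have nothing to take off my substrate.

So I'll add 2 µL of product directly to 18 µL of extract at 25°C and sample from time zero through sixty minutes. The extract can still shift Myf5 on the gel, so I'll total all its bands, divide by the starting total, and report the percentage lost.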